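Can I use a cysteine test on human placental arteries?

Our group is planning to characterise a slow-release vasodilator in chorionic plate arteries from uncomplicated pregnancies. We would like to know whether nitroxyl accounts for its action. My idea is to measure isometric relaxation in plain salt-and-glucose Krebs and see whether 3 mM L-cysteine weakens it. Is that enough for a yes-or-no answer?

A "no" from that design would be inconclusive. Healthy rat mesenteric arteries in chelator-free Krebs go on relaxing to Angeli's salt, a recognised HNO source, despite 3 mM cysteine added only five minutes before. Cysteine does inhibit the response once EDTA is included, and in diabetic rat arteries even without it.

Why would the buffer matter? Trace metals are the likely culprits. They may oxidise the cysteine, or copper may turn HNO into nitric oxide, although scavenging nitric oxide reveals no such component. Your next step is the same whichever explanation holds.

Include EDTA, with about 26 µM as a first concentration to tune. The rescue isn't established in human vessels, so compare whole Angeli's salt curves with and without 3 mM cysteine, using the same placentas and buffer as for your drug. Look for either lost potency or a depressed maximum. The same change in your drug's curve would point towards HNO without proving it.

Get that donor control working first, then commit tissue to the drug.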